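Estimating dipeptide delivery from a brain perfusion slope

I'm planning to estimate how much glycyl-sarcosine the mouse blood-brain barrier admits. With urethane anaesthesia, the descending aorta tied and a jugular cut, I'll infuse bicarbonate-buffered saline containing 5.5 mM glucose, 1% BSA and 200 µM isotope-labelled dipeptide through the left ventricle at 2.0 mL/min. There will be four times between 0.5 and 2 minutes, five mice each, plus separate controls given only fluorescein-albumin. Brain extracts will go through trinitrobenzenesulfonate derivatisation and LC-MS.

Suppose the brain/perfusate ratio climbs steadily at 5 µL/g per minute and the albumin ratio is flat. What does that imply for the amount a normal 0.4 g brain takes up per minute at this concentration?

I read the slope as a clearance: each minute, a gram of brain takes up the dipeptide contained in 5 µL of perfusate. Fluid trapped in the vessels contributes to the intercept, so I needn't subtract it from the slope. Before converting, I want to check what differs between the things being compared.

The albumin controls never see Gly-Sar, so their flat ratio cannot exclude leakage caused by the dipeptide itself. Albumin could also miss a leak that admits only small molecules. To explain this slope, though, Gly-Sar would have to raise passive permeability roughly tenfold above that of a sucrose-like solute, within about half a minute. At 200 µM it adds just 0.2 mOsm to roughly 300, whereas osmotic opening takes hundreds more, and it is neither a detergent nor a polycation. Progressive damage would also tend to bend the curve upward. I find leakage unlikely.

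The ratio also compares brain extract with perfusate, and extraction losses or ion suppression need not cancel between them. Recovering only 80% from brain would make the slope 20% too low while leaving it straight. Ordinary calibration with standards spiked into blank brain before extraction covers this, and nothing here suggests an unusual bias.

Finally, I am applying an artificial perfusion to a normal brain, where flow will differ. Cerebral flow is roughly 1,000 µL/g per minute, so this clearance represents only about 0.5% extraction. Even at several times lower flow, permeability would limit entry, and the slope should carry over.

Since 200 µM is 0.2 nmol/µL, I get 5 × 0.2 = 1 nmol/g per minute. A 0.4 g brain therefore takes up about 0.4 nmol per minute, or roughly 60 ng, as its initial influx at this concentration.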